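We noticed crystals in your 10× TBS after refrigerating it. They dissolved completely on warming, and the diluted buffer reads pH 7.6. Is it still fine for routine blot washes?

Yes, it's fine. Salts often crystallize out of concentrated TBS in the cold, and since they redissolved completely, the composition is unchanged. A pH of 7.6 is just where you want it for blot washes.

Mix the stock well and keep it tightly capped at room temperature, where it will last for months. Add Tween only to the 1× working solution, and replace either bottle if you see growth or cloudiness that doesn't clear on warming.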